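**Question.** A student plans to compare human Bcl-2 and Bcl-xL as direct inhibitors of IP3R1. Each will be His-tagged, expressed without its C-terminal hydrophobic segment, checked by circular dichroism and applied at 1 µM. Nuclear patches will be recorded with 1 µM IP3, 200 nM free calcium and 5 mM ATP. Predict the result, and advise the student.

**Model answer.** Both proteins have been simplified for ease of handling. Parts removed for convenience may help to position what remains, so trimming can erase a real effect. In one antitrypsin variant, a fucose sugar promotes protease capture, but stops doing so when the ends of the sugar chain are removed, probably because it acts through them.

Here the trimmed parts are membrane anchors. Which protein suffers cannot be deduced, but limited evidence indicates that purified Bcl-2 inhibits without its anchor and Bcl-xL does not. Expect Bcl-2 to reduce opening and Bcl-xL to leave open probability near 0.25, falsely suggesting that only Bcl-2 is a regulator.

The same deletion is thus not equally harmless in both relatives, and a normal helical spectrum will not expose the loss. The student should use Bcl-xL residues 1–233, show by intact mass that the tail has survived purification, and confirm that tens of nanomolar inhibit Bax on liposomes. Recordings should then compare 0.1, 0.3 and 1 µM with vehicle and the truncation, keeping anchorless Bcl-2 as the positive control.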